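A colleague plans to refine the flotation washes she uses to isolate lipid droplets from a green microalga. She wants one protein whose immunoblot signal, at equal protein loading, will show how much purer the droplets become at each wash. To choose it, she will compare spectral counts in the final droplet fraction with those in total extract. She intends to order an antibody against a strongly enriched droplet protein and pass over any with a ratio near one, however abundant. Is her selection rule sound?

Her rule is sound. Requiring enrichment causes trouble when the aim is to discover which proteins go to droplets. The major droplet protein of Lobosphaera incisa, for instance, is abundant but essentially unenriched in isolated droplets, although its fluorescent fusion reaches droplets in tobacco pollen tubes. In a discovery screen, such a protein deserves a localization test.

She, however, needs a signal that rises with purification. An unenriched protein cannot provide that, wherever it localizes. She should rank the droplet proteins by enrichment and order an antibody against a readily detected one near the top.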